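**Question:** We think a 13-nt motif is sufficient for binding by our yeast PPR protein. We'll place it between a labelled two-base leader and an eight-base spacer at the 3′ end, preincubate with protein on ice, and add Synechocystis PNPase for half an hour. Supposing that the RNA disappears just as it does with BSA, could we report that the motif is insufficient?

**Best answer:** Your claim concerns attachment, while your measurement also depends on how the attached molecule behaves. Such measurements make binding look rarer than it is. In electron microscopy, floppy motors can cover a microtubule and still diffract weakly, because diffraction needs orderly spacing too.

Your protein must stay put when PNPase arrives from the spacer. A tail of that length can apparently allow degradation right through a bound site, probably because the enzyme shoves the protein aside. You might thus call a sufficient motif insufficient. The evidence is thin and other labs' outcomes are mixed, so check before reporting anything.

Cut the spacer to 0–1 nt, leaving a 3′ hydroxyl, and compare surviving full-length RNA with a protein-only lane. Even incomplete protection supports binding, provided that it increases with dose and is absent with BSA or a similar nonbinding RNA. Follow any negative with a gel shift on the same RNA. Save tailed substrates for boundary mapping with an enzyme such as Dis3.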